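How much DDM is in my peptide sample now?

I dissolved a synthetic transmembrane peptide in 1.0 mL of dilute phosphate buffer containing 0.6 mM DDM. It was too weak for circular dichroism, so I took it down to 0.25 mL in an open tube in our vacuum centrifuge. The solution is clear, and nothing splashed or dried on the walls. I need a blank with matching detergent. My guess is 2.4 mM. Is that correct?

Multiplying by the fold concentration is the usual approach, and its flaw is that it assumes no detergent leaves. That can fail in filter concentrators, where retention depends on the device and starting concentration and cannot be predicted from micelle mass. Dilute DDM, for instance, passes through 50 kDa PES but accumulates over 50 kDa cellulose.

You removed water by evaporation, however, so there was no membrane or filtrate. DDM is not volatile, and it all remains. Use 0.6 × 4 = 2.4 mM, and make the blank's phosphate four times stronger too.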